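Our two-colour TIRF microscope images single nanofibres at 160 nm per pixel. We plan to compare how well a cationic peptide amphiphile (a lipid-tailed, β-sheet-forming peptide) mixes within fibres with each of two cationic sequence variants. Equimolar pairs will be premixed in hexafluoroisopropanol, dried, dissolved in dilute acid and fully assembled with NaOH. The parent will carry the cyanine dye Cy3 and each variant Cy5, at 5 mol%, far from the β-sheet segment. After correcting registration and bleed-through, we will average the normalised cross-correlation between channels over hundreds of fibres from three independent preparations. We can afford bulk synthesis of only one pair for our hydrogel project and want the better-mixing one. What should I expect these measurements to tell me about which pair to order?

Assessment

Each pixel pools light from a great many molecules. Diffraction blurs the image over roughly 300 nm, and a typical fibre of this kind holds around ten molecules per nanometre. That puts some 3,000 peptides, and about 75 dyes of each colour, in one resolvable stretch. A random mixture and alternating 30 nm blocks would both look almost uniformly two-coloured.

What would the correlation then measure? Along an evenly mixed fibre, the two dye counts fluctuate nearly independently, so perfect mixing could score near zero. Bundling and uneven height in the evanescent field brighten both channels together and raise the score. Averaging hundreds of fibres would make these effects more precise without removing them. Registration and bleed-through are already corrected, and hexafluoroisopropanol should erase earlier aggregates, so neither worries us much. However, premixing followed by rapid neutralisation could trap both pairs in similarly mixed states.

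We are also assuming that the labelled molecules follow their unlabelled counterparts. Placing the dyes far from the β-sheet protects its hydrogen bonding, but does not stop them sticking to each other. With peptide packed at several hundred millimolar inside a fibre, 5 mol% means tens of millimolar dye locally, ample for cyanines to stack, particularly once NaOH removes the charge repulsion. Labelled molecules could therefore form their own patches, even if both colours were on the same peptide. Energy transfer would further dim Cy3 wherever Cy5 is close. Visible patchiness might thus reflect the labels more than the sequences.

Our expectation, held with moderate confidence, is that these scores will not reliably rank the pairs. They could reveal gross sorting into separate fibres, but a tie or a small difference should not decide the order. Could even a large difference decide it? Only if Cy5 disturbs both variants equally, and their different sequences give us no assurance of that. Energy transfer would inherit the same doubt. Using less label would reduce stacking, but every molecule we observed would still carry a dye that might alter its choice of neighbours.

Argument cannot tell us how much this matters. What has been found experimentally with these amphiphiles is that simply reversing the dyes can shift the average score and reshape its distribution at this loading. The evidence is thin and the cause unproven, but preparing each pair with reversed labels would expose such a shift.

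We should base the order on small unlabelled samples. We would look for circular dichroism that departs from the weighted sum of the pure peptides, and for the two peptides' deuterium exchange rates converging, as followed by mass spectrometry. All samples must be fully assembled, since leftover micelles distort both readings. If both favour one pair, we can buy it with reasonable confidence.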